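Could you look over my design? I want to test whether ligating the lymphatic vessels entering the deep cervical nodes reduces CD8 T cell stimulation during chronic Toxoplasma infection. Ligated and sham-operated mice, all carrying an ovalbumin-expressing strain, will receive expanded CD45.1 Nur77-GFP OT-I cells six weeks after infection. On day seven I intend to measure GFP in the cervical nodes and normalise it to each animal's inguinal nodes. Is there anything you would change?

I would change both the readout and the denominator. Day-seven GFP in expanded CD8 donors is known to miss recognition in one chronic mouse Toxoplasma infection: it looks alike with or without antigen, even though about five times as many cells fully dilute a dye with antigen. Inguinal dilution also roughly equals cervical dilution there, so your normalisation would cancel the response.

Add ligated and sham groups infected at the same time with the parental strain. Stain the donors with CellTrace Violet (10 μM, 20 minutes, 37 °C) and give each mouse 4 to 5 million intravenously.

At harvest, score the percentage of donors that are fully diluted. Within each surgical group, subtract the parental value from the ovalbumin value for the same node type. Then test whether that excess is smaller after ligation.

Interpret it as recognition in the animal as a whole. Cells could divide elsewhere and then enter the cervical nodes, so an unchanged excess would not prove that local presentation was untouched.

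Go ahead with four groups, and make the change in antigen-dependent dilution your primary outcome.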